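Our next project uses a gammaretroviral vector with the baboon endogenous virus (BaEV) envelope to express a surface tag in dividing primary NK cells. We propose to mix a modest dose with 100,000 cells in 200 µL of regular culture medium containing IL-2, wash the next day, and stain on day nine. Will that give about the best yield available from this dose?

That assumes that a liquid suited to growing cells also suits getting particles into them. The two jobs can have different optima, since a fluid's physical properties may affect whether a brief contact leads to uptake. Your medium is almost as runny as water, so I suspect that you will underestimate what the dose can do.

With BaEV lentiviral vectors, NK transduction rises about five- to eightfold when methylcellulose brings the viscosity to 3 centipoise (cP). This beats commercial enhancers without evident toxicity, although further thickening reduces the gain. Support for gammaretroviral vectors is only preliminary.

To find out, calibrate a 3% stock of roughly 56 kDa methylcellulose at 37°C. Divide each donor's cells among regular medium and final mixtures of 2, 3 and 5 cP, all without enhancers. Wash at 24 hours, then choose the condition giving the most viable tagged cells on day nine.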